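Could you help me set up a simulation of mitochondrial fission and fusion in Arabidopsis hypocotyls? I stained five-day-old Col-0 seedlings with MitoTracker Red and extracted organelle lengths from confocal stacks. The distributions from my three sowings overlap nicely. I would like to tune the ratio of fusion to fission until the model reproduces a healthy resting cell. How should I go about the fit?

MitoTracker Red can make Arabidopsis mitochondria look larger and longer than fluorescent protein markers do. Your sowings would all share that shift, so their overlap cannot validate the target, and fitting it could inflate your fusion-to-fission ratio.

First, grow a stable matrix-targeted GFP line under your conditions. Image the same hypocotyl cell layer without staining, and fit the model to those lengths. Then confirm the target with an outer membrane reporter, since proteins can also disturb shape. Evidence on the dye's error is limited, so don't rescale your existing distributions by a guessed factor.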